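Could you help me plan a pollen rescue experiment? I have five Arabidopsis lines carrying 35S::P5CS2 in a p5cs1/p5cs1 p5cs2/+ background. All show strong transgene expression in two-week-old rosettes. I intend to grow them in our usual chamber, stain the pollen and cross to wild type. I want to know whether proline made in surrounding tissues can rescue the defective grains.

Water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering until you finish, despite those strong rosette signals. 35S-driven P5CS can go silent around flowering, so plain watering favors a false negative, and discarding silenced lines could cost you all five. Mild salt can restore floral proline without evidently worsening pollen defects.

Grow wild type, untransformed mutant and transgenics with and without salt. The salted mutant is your essential comparison, because salt also affects native proline metabolism. Evidence for this regime comes from one group, so assay at least three inflorescence samples per group, and ideally stage 9–10 anthers and pollen. A failed rescue means little unless salted transgenics clearly exceed salted mutants and approach unstressed wild type.

Score flowers formed during treatment, lowering the dose if wild-type pollen suffers. Check promoter localization with a GUS reporter. Pollinate wild-type pistils and genotype the progeny: full rescue predicts 50% p5cs2 transmission. Floral proline may never reach pollen, so include a pollen-specific positive control and a tapetum driver before generalizing.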